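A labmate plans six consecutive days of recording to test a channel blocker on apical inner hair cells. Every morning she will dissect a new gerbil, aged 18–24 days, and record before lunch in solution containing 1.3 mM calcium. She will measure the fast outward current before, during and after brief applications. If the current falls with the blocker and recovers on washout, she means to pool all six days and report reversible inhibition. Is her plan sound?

Count the time each piece of tissue spends outside the animal, which here is only a few hours. Loss of fast BK current, masked by a remaining slow current, develops when post-hearing gerbil explants sit in millimolar calcium for about five days. Her sixth-day tissue is as fresh as her first, so that problem cannot arise, and 1.3 mM calcium is right for these acute recordings. She should keep her solution, read BK current near −25 mV at 0.7 ms, and pool the days as planned, reporting reversible inhibition if washout restores the current.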